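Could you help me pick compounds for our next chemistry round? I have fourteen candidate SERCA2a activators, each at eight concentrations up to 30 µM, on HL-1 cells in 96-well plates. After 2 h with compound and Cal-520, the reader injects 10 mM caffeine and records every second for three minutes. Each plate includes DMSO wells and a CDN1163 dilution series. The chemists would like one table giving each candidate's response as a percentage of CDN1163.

Give them percentages of DMSO, with a decay column alongside. CDN1163 raises the caffeine peak, but can also stretch half-decay from a few seconds to tens of seconds. With caffeine holding RyR2 open, decay mainly reflects Na⁺/Ca²⁺ exchange, and SERCA activation need not slow it. Delayed clearance may inflate your reference peak, making cleaner candidates look weak.

1. Subtract a 10 s baseline from each peak to obtain ΔF. Report 100 × ΔF / mean DMSO ΔF from that plate.
2. In every well, time the fall from the peak to baseline + ΔF/2. Enter a lower bound if the recording ends first.
3. Plot both against concentration. Flag doses exceeding twice the DMSO half-decay, adjusting this unvalidated cutoff to your replicate scatter.
4. Rank on maximal amplitude and EC₅₀ using unflagged doses. Omit EC₅₀ without a plateau, and list bell-shaped curves separately.
5. Confirm leaders by NADH-coupled ATPase assay on cardiac microsomes.

Use CDN1163 only to show that each plate responds. Evidence for its slowing is narrow, so check the size in your traces. Claiming exchanger inhibition would require direct measurement.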